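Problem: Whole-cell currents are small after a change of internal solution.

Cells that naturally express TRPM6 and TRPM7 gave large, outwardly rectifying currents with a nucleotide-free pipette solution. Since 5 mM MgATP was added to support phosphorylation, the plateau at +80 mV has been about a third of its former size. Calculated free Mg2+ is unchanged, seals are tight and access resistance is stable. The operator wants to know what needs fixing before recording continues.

These channels are endogenous, so the MgATP insensitivity reported for overexpressed TRPM6/TRPM7 does not apply. Native TRPM6 only shifts the IC50 from about 1.5 to 3.2 mM. Estimate the remaining fraction as 1 / (1 + ([MgATP]/3.2)^1.8), with concentration in mM. At 5 mM this gives about 30%, even with free Mg2+ matched, so your loss is expected. Reduce MgATP to 1–2 mM to keep roughly 70–90%, and confirm phosphorylation with a positive control. The parameters come from mouse trophoblast stem cells, so check them against interleaved nucleotide-free recordings.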